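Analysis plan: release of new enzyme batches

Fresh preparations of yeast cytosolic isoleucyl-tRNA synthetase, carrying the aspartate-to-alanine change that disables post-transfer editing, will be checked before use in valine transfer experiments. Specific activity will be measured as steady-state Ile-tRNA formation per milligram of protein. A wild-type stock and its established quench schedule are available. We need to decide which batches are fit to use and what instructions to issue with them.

Matching wild-type specific activity will not be required. This substitution lowers the yeast enzyme's steady-state isoleucine charging to roughly a quarter to a third of normal, so that rule would reject sound preparations. Low turnover also cannot establish slow transfer, because another step limits the wild-type cycle and inactive protein would depress the figure too. Transfer does slow in a eukaryote-like bacterial counterpart, which is grounds for testing ours.

1. We will reserve one batch of labelled tRNA and record steady-state activity for each preparation beside wild type.

2. We will preform the adenylate by incubating 20–30 μM enzyme with 8 mM ATP, 5 mM isoleucine and 0.008 units/μl inorganic pyrophosphatase for 5 min at 30 °C.

3. We will mix this with limiting tRNA in the rapid-quench instrument, running mutant and wild type in the same session. Each curve will be fitted to P(t) = A(1 − exp(−kt)).

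4. We will repeat the mutant at double the concentration and go higher if k is still increasing. Only the plateau value will be used.

5. If that value agrees with wild type, the established quench schedule will stand. Active sites will be titrated before any shortfall in specific activity is interpreted, and turnover will be restated per active site.

6. If the mutant remains slower at saturation, we will extend sampling. Our first trial will multiply each time by k(wild type)/k(mutant), and we will confirm that the curve levels off. The slower rate will be recorded without assigning a cause.

7. We will repeat the mutant measurement with 16 mM valine in place of isoleucine, expecting similar transfer rates for the two. Net steady-state valine charging will not count as proof of normal synthesis, because wild type destroys its own Val-tRNA and so makes the mutant look unimpaired.

A batch will be released when it gives a reproducible isoleucine transfer rate at saturation and a fully sampled curve. Its label will carry the quench schedule and that rate, as the reference for all valine work.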